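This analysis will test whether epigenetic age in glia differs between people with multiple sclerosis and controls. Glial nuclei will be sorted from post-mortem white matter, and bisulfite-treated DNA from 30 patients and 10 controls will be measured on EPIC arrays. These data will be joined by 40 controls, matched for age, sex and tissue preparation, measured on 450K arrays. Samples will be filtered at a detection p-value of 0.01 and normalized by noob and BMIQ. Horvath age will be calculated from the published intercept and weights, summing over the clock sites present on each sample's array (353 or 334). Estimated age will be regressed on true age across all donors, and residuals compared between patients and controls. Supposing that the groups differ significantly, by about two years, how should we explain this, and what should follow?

The Horvath clock transforms an intercept plus a weighted sum of methylation values into years. Omitting 19 sites while keeping the intercept treats those sites as wholly unmethylated, shifting EPIC estimates systematically, plausibly by a few years. Neither noob nor BMIQ restores the missing terms.

A shift shared by both groups would cancel, but all patients are on EPIC and 80% of controls are on 450K. An offset of just 2.5 years would therefore produce the whole two-year difference, and regression on true age would leave it intact. Depending on its sign, the offset could also be masking a disease effect.

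The result cannot be attributed to multiple sclerosis as calculated. We will measure the offset by scoring the 450K controls with both 353 and 334 sites, then rescore everyone on the shared 334 and fit diagnosis, age and platform together. The disease estimate will rest mainly on the 30 patients and 10 controls on EPIC. If its interval is too wide, we will run more controls on EPIC.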